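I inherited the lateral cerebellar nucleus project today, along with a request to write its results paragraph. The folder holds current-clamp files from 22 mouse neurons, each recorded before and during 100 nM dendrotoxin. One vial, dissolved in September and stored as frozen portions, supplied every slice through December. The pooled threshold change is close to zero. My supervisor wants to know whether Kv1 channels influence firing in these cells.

I need the dates before I trust that average. Frozen dendrotoxin may fade within weeks, so the later cells could be diluting a real effect. I will plot each threshold change against days since dissolution. A shrinking effect would suggest decay, but a flat line would tell me little if no recordings came early.

Four weeks is only a precaution drawn from one lab's hindsight, so I want a direct test. I will perfuse a leftover portion through the same rig and see whether spontaneous inhibitory currents increase in Purkinje cells. If they do, the autumn data gain support. Otherwise I cannot date the loss, and I need a repeat with fresh toxin.

I must also check whether holding current brought interspike voltage back to baseline. Without that, sodium channel inactivation could obscure the expected 1.5 to 4 mV decrease. Where voltages match, I will average 50 or more peak-aligned spikes per condition and take threshold at 10 V/s.

For now, my paragraph will give the measurements and stock ages and call the result inconclusive.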